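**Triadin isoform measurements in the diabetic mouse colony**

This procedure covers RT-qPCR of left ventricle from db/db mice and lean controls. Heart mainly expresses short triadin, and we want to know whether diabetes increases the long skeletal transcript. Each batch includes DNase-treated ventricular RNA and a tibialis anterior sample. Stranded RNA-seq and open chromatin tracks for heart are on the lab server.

1. Mark the cardiac terminal exon and the Trdn-as promoter on the tracks. Use these landmarks because exon numbering varies.
2. Find where sense coverage restarts beside that promoter. It fires in both directions, and its sense product splices an unannotated first exon onto the remaining Trdn exons. Primer pairs confined to those exons falsely score this RNA as long triadin.
3. **Keep the forward primer upstream of that promoter.** This matters most, because neither melting nor sequencing a distal product reveals its source. Amplify from the last shared sequence (about exon 8) into the first skeletal-specific exons (about 9–10), omitting the cardiac-specific end.
4. Accept only spliced products, because antisense transcription extends to exon 8.
5. Run a distal pair alongside, since the size of the bias is not established. Calculate Q = E^(tibialis Cq − ventricle Cq) for each pair, where E is its amplification factor per cycle. A large distal excess suggests the internal transcript, which you can verify by 5′ RACE.
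6. Report the upstream result, normalised to reference genes. It may include TRISK51, so name TRISK95 only with long-range PCR, long-read or protein support.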